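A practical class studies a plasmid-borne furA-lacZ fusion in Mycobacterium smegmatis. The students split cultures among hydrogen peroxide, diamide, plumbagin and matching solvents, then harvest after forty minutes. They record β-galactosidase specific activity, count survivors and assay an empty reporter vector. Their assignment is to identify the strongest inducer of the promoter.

1. How do these activity readings arise?

The promoter drives transcription, ribosomes make LacZ, and the assay counts whatever enzyme still works. An oxidant can stimulate the first step while impairing translation or damaging the enzyme. A powerful but harsh inducer may therefore finish last. Survivors, solvents and empty vector say nothing about that loss.

2. What would justify trusting the readings?

Each dose must pass two tests within replicate scatter. Untreated LacZ-containing extract, exposed for forty minutes without reducing agents, must stay as active as its solvent control. Cells with an unregulated fusion must also maintain their ratio of activity to lacZ mRNA.

3. How should the class choose the strongest inducer?

They should measure furA and lacZ transcripts by quantitative RT-PCR in at least three independent cultures. Subtracting a steady reference's Ct from the target's gives ΔCt, and with near-perfect efficiency, induction is 2^(ΔCt control − ΔCt treated). If rankings conflict, mRNA decides. The gap does not measure damage alone, because pre-existing LacZ compresses induction and plasmid promoters can behave differently from chromosomal ones.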